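To make proteins outside living cells, researchers first burst bacteria with ultrasound and collect their contents. Enough energy releases the machinery, but about twice that amount gives a less active extract, possibly because of interfering debris. A warm incubation and another spin can recover some of the loss.

Researchers hunting genes that are more active in one sample let shared DNA sequences pair off, then amplify what remains after a second pairing step. The longer the first round, the cleaner the selection, until too few single strands survive for the second. These methods share no chemistry, but in each a necessary preparation becomes costly in excess.

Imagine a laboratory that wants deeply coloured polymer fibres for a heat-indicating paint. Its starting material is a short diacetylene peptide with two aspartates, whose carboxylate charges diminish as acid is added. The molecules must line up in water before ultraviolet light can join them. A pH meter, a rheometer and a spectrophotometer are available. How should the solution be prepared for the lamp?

Once again a preparatory step has an adjustable strength, and it is natural to assume that more is safer. Acid is the counterpart of ultrasound or pairing time. Adding it until the rheometer shows the stiffest gel might leave the paint weakly coloured. And whereas the extract can be partly repaired, no such remedy is established here.

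With diacetylene peptides, taking away charge to force assembly can reduce polymerization, probably because neighbours must meet at the right spacing and angle. A glutamate-bearing relative polymerizes best at pH 7, as a liquid that can already contain long fibres. That is only one molecule, so use it as a starting point. Dissolve the peptide at about 5 mM without salt, irradiate portions at pH 7, 5 and 9, and refine around the one that absorbs most across 400–700 nm.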